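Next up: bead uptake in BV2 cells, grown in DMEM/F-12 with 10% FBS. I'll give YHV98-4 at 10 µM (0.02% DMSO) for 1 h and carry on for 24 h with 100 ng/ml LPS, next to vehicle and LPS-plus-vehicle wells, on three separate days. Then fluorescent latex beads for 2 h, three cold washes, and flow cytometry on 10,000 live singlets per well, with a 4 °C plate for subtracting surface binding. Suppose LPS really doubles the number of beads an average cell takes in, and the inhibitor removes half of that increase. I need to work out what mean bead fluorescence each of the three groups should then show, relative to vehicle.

We can treat mean fluorescence as autofluorescence plus surface beads plus internalised beads. Subtracting each group's matching 4 °C value approximately removes the first two, and latex beads hold their fluorescence well after ingestion, so what remains scales with beads per cell. We need the arithmetic mean on a linear scale across all live singlets, including bead-negative cells.

Could a day of inhibitor lower the signal by killing cells? We measure per live cell, so cell loss alone does not reduce the mean. To shift it appreciably, death would have to be substantial and selective for the most or least phagocytic cells. Nothing here suggests that, 0.02% DMSO is negligible, and the viability stain gives us a check. Cold binding may also slightly underestimate surface binding at 37 °C, but after three washes that residue should be small beside two hours of uptake.

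So we set vehicle at 1, LPS adds another 1, and the inhibitor removes 0.5. We should see background-subtracted means of about 1.0 for vehicle, 2.0 for LPS plus vehicle and 1.5 for LPS plus YHV98-4, which is 25% below LPS alone.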